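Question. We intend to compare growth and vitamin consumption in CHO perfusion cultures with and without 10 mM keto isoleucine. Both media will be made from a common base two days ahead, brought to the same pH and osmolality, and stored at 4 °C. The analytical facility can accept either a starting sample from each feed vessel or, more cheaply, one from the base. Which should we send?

Model answer. Osmotic stress is the obvious worry, but the media are matched for osmolality. Less obvious is that one sample would represent a mixture that has since gained an ingredient and stood for days. Components left together can consume one another, and chilling may not stop them. Mouse blood on ice can lose most of its plasma arginine within hours, probably because an enzyme keeps working.

If the additive removes a nutrient, the base sample will overstate that culture's supply. Uptake will be inflated, and any effect of the shortage will be assigned directly to the keto acid.

Send a sample from each feed, and ask specifically for riboflavin with a labeled internal standard. At this dose keto isoleucine can leave only about a third of it, even without cells, although the estimate is approximate and the mechanism unsettled. Normal thiamine offers no reassurance, because it stays essentially constant despite forming adducts. Use each feed's own value for uptake, and if riboflavin is low, test whether restoring it changes growth.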